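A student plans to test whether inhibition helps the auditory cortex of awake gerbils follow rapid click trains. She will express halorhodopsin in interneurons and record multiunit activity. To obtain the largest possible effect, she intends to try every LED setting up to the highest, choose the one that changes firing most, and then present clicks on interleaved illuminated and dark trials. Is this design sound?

Every trial in such a session is recorded from tissue that has already received the calibration light. If that exposure leaves a lasting change, dark trials inherit it, and interleaving gives no warning.

In awake mouse auditory cortex, strong halorhodopsin suppression of interneurons can abolish responses to sound and leave the cortex bursting long afterward. This observation is unquantified and comes from one laboratory. Its cause is unsettled, and outcomes vary between laboratories. For gerbils it is a risk, and the student's design cannot detect it.

The revision takes minutes. She should first record spontaneous firing and click responses in cortex that has never been illuminated. Next she should deliver short pulses in silence, working up from a dim setting and stopping at the first clear increase in spontaneous firing. Firing is the guide because LED output does not measure suppression. After calibration, and again at the end, she should compare dark firing, burstiness and click responses with the opening record.

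If they have changed persistently, she should set the later data aside and try weaker light in a fresh gerbil. If they match, she should analyze the interleaved trials as planned.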